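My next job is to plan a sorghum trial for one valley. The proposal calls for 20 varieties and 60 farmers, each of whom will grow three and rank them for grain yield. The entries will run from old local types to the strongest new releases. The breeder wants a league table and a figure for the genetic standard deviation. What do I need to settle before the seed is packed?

First I need the replication. Sixty farms times three plots, divided by 20, gives nine farms per variety. Next I need a guess at the genetic standard deviation (SD) relative to the residual SD. With entries this diverse, two or more is plausible.

That combination bothers me. I would normally get variety means from a Thurstonian model, then estimate their spread with precision weights. At such a ratio and so few replicates, the SD tends to come out low, and the fit can fail altogether. Wide gaps improve the league table, so a tidy order won't reassure me.

Perhaps the near-constant winners and losers, with their huge variances, get weighted out of the spread. Or perhaps the ranks have already lost it, since a big lead and an enormous one look alike. Extra farms help in both cases. Plackett-Luce won't, as it has the same shortfall once rescaled.

Even below a ratio of two I want about 30 replicates, meaning 200 farmers. Above it I might need over 100 replicates, meaning roughly 670 farmers or more. Those guides rest on simulated normal traits in a single environment with 20 varieties, three to a farm, which matches this proposal well.

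To choose, I'll do the following.

1. I'll fix the residual SD at one and try genetic SDs of 1, 2, 3 and 5, going high because any earlier figure from ranks may be low.
2. For each, I'll draw variety effects and plot errors for at least 30 trials at the largest size we can afford.
3. I'll analyze each trial twice, as yields and as within-farm ranks, and tally failed fits.
4. I'll compare both sets of estimates with the SDs I put in. That reveals a shortfall without telling me its source.

If both are on target and rarely fail, I'll request that size. If both are off, I'll rework the layout and analysis. If only ranks run low or keep failing, I'll ask for scales, and without scales I'll promise the breeder only the league table.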